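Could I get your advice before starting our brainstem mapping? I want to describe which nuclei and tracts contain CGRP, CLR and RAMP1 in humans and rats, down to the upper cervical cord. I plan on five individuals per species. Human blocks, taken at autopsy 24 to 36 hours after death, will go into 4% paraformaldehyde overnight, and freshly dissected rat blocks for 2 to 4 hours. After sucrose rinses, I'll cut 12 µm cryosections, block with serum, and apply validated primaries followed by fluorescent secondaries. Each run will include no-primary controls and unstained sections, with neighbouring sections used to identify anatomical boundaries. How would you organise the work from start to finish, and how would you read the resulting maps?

The main asymmetry is the 24 to 36 hours before human fixation, against minutes for rats. To change a descriptive map, decay would have to erase a positive structure or create a new one. CGRP is protected within dense-core vesicles, and CLR and RAMP1 are membrane proteins, so they should largely stay in place, especially in refrigerated bodies. Transport soon stops without ATP, and escaped peptide would become diffuse background. Even a twofold loss would leave strongly stained tracts recognisable, although faint fibres might disappear.

Fixation sets a practical size limit. Formaldehyde penetrates roughly 2 mm in a few hours and 4 mm or more overnight, with crosslinking lagging behind. Entering from both faces, it should adequately cover rat slabs of 2 to 3 mm and human slabs of about 5 mm. Human lipofuscin can rival real fluorescence, but its granular, broad-spectrum signal will be evident in the planned unstained sections.

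The plan is therefore sound for regional mapping. Work should begin by recording postmortem interval and refrigeration, then cutting oriented slabs at matched anatomical levels. After fixation, these should remain in sucrose until they sink, typically one to three days, before freezing and serial sectioning at 12 µm. Neighbouring sections provide boundaries, while CGRP, CLR and RAMP1 staining, including CLR/RAMP1 double labelling, runs alongside the controls. The spinal trigeminal tract and superficial dorsal horn provide internal CGRP positives. Fibres, cell bodies and vessels should be scored separately, noting how many of the five individuals show each pattern.

CGRP-positive cell bodies indicate likely sources, and fibres indicate pathways or release sites. CLR and RAMP1 in the same structure mark candidate receptors, whereas either alone may have other partners. Consistent positive patterns can be compared between species, but brightness is not comparable abundance, and faint human negatives should be reported as not detected.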